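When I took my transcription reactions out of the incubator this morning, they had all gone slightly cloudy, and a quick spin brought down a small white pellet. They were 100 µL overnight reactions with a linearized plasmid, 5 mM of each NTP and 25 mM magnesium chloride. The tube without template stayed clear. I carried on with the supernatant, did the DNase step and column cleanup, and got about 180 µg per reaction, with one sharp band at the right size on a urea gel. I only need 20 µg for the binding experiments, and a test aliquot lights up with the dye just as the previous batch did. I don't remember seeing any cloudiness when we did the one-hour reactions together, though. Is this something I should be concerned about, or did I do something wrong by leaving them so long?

You did nothing wrong, and your RNA is fine to use. The white pellet is almost certainly magnesium pyrophosphate. Each nucleotide added to the RNA releases pyrophosphate, which precipitates with magnesium once enough builds up. That explains why the tube without template stayed clear, and the one-hour reactions probably just hadn't made enough to turn cloudy.

Spinning it out was the right move. The pellet can carry a little RNA with it, but you have nine times what you need, with a sharp band and normal dye response. Freeze it in single-use aliquots at -80 °C and go ahead with the binding experiments.

Next time you can do exactly the same, or use one of these options:

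1. Add inorganic pyrophosphatase at the start, around 0.1 U per 100 µL, to prevent the precipitate and perhaps raise the yield.
2. Add EDTA to about 50 mM to dissolve it before the column. Do this after the DNase step, because DNase needs magnesium.
3. Scale down to 25 µL, which should still give about 45 µg. Check your column's capacity if you ever scale up instead.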